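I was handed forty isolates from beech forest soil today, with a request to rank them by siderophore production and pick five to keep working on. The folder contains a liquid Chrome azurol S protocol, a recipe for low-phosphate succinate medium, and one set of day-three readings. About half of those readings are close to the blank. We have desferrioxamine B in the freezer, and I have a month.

I could sort those readings now, but I would be ranking performance on succinate. One of the apparent blanks might be my best producer on glucose. I can't just swap substrates either, because some pseudomonads do far better on succinate.

So all forty get both, separately, starting from washed cells in M9-type medium without added iron. I'll use 20 mM glucose and add a 5 mM benzoate set if the shaker has room. Sampling on days 3, 5, and 9 should catch late starters and early peaks.

The low phosphate protects the dye, but could cost me half the titer or more. I don't know whether that holds for these isolates, so I'll compare about 70 mM with a tenth of that on several, logging biomass and pH. If full strength wins, I'll keep it and dilute supernatants and blanks fivefold in water, with standards in equally diluted medium.

Then I'll take (blank − sample)/blank at 630 nm, convert to desferrioxamine equivalents, and multiply by five. Each isolate's best titer sets its rank, and I'll report near neighbors as tied.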